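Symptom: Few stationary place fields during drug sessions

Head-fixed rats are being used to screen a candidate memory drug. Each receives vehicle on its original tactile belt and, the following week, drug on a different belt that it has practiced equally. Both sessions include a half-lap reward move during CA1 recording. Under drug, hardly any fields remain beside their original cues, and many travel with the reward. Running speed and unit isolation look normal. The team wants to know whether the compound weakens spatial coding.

Possible cause: Every drug session took place in the rat's second environment. Repeating a task in a second environment can leave CA1 dominated by goal coding, and equal practice may not remove that bias. The evidence is limited to mice and varies between laboratories for unknown reasons, so establish whether it occurs in your rats.

Check: Take a vehicle-only group through the same sequence. Obtain its first-belt baseline before it ever touches the other belt. Test the second belt at introduction and again at equal lap counts, recording about 100 laps before and after each move. Report stationary, reward-following and intermediate fractions for each rat. Retest additional animals only on their original belt to reveal any effect of time or repeated moves. A bias that fades suggests novelty, while one that lasts only in the switched rats suggests history.

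Remedy: Compare drug and vehicle in parallel groups matched for belt order, laps and previous reward moves, with starting belts counterbalanced. Do not rely on returning rats to their old belt, since baseline coding may not return.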